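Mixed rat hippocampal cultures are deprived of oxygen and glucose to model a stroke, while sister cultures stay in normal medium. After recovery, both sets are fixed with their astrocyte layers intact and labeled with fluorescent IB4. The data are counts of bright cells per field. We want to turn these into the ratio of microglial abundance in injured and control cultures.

Let a field contain N microglia, of which a fraction r are round and stain brightly. Ramified cells blend into the astrocytes, so only a fraction d of them register. The lectin count is L = N[r + d(1 − r)]. As d approaches zero, L approaches Nr, and doubling r mimics doubling N.

We must therefore measure N directly, by counting nucleated Iba1-positive or CD11b-positive bodies of either shape, and divide injured by control. IB4 then serves to estimate r. Since d has no established value, measure it on double-stained controls.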